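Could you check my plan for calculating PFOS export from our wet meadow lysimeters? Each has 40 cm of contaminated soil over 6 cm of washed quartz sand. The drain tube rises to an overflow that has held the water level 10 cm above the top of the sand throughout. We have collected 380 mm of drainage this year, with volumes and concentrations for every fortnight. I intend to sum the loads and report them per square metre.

Quartz sand holds back PFOS mainly at air-water interfaces, which form when it drains. A drained bed can delay breakthrough by very roughly 65 mm of drainage per centimetre. Your overflow keeps the entire bed submerged, so that storage does not arise. The sand contributes only its ordinary pore volume, around 20 to 25 mm of water, which is small beside 380 mm.

Go ahead as planned. Multiply each concentration by its volume, add the products and divide by the lysimeter's surface area. Report this as export at the water level you maintained.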